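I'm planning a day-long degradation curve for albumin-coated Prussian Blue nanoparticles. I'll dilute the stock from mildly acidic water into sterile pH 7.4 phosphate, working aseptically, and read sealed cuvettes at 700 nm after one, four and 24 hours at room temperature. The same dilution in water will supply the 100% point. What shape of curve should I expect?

Microbes feeding on the albumin would be most people's worry, but your sterile handling takes care of that.

Look instead at your first interval, across which both time and medium change, with the entire drop booked as degradation. A lumped measurement inflates whichever contribution you meant to isolate. It happens in cellulose grafting, where unattached polymer particles get caught in the product and their infrared signal is read as successful attachment.

Your stowaway is the pigment's response to pH. Expect a cliff before the first hour and a gentle slope afterwards, which could persuade you that some of your particles are badly coated and fall apart at once.

Most of that cliff is a reversible spectral change. Within seconds at pH 7.4, the band shifts toward the blue and sinks by about 20%, with no decomposition. So give each cuvette its own 100% point: blank with buffer, add stock to buffer already at temperature, mix, and read inside a minute. Divide every later 700 nm reading by that one. Well-coated particles should then decline gradually, to roughly 85% after a day.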